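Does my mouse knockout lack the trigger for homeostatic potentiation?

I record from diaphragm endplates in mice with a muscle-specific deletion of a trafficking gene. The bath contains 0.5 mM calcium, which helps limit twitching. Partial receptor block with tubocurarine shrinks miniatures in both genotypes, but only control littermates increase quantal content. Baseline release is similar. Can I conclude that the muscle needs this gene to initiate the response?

Not yet. A synapse can induce potentiation and still be unable to express it in low calcium. At the fly junction, a complete block at 0.3–0.5 mM can vanish at 1.5 mM, even when the manipulation is confined to muscle and baseline transmission looks normal. That evidence comes from one pathway and the mechanism is unknown, so you will need to check whether it applies to your mice.

1. Most importantly, repeat the experiment at physiological calcium, about 1.5–2 mM in standard mouse saline. Measure both genotypes with and without blocker, keeping magnesium fixed. Prevent contraction in the same way in all groups, and use two-electrode voltage clamp, since nonlinear summation distorts large endplate potentials.

2. Calculate quantal content as mean evoked current divided by mean miniature current. Compare blocked with unblocked endplates within each genotype and concentration. Full compensation for half-sized miniatures means twice the quantal content. Look at baseline release afresh, as a deficit may emerge only in higher calcium.

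3. If the two concentrations disagree, try 0.7 and 1.0 mM. The change may be abrupt, and its position in your solution has to be measured.

4. Apply blocker in low calcium, then raise calcium with blocker still present and record at once. Induction is fast, so a slow exchange would let it happen in the new bath. Full compensation argues that the trigger worked in low calcium. Fly researchers cross-check with GluRIIA mutants, in which induction is chronic. A comparable mouse model would help if you have one.

Recovery together with a successful switch supports saying that the deletion makes expression calcium-sensitive. If knockouts fail throughout while littermates compensate, say the gene is required over that range, without assigning a stage. For now, report no potentiation at 0.5 mM, with induction and the physiological requirement untested.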